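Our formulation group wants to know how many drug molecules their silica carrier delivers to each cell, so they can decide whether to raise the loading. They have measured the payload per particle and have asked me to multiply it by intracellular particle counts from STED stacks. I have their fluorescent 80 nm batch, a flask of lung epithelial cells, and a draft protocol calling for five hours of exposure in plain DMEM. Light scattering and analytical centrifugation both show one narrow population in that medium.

A rushed delivery figure would rest on counts that treat whole clumps as single carriers. Without serum, silica can form micrometre-sized agglomerates on membranes, which neither suspension test examines. These saturate the STED detector and leave watershed segmentation no intensity dips to split, while dimming the excitation loses single particles. I will therefore dilute the stock freshly into DMEM with 10% fetal bovine serum and image exposed cells first. If I see clumps, I will lower the dose. Only discrete spots will feed the payload calculation, which I will label as approximate delivery with serum.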